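Molecules that end up in the same place are easily entered in the notebook as one. Secreted amyloid precursor protein, for example, migrates almost with the full-length form in brain blots. An antibody that binds both overstates secretion unless the full-length protein has been excluded.

Similarly, the pore-forming fragment of the cell-death protein gasdermin D can have a close neighbour on blots of infected cells. Two antibodies may agree and still be detecting both fragments. Careful separation beside a known activated sample is needed, because recognising a shared part doesn't establish identity.

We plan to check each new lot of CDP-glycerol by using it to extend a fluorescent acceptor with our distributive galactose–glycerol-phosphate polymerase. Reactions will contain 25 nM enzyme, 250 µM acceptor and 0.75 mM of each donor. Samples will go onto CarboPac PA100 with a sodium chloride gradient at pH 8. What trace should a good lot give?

This test detects a label common to every species and leaves position to identify them. Any overlap then swells the presumed occupant's signal. The tag acts like those antibodies, seeing acceptor and products equally, so a sound lot could be rejected for apparently leaving acceptor unused.

Expect little movement. The donors allow three repeats on average, and on this column galactose's shortening of retention offsets glycerol-phosphate's lengthening of it for five repeats or more. Judge lots as follows.

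1. Prepare parallel reactions with a trusted lot, without CDP-glycerol, and without acceptor.
2. Mix quenched samples with an equal volume of 2 M sucrose.
3. Run them beside acceptor on a 25% polyacrylamide gel known to resolve short products.
4. Image fluorescence, then stain with Alcian blue and silver.
5. Accept a lot whose acceptor-dependent ladder matches the trusted lot's.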